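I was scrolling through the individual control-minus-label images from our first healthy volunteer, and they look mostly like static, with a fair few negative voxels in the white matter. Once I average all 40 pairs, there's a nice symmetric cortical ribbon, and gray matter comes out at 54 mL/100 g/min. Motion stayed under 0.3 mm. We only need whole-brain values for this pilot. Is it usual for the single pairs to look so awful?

Yes, that's completely normal. The perfusion signal is only about 1% of the unsuppressed tissue signal, so noise in a single subtraction is often as large as what you're measuring. Averaging 40 pairs improves the signal-to-noise ratio roughly sixfold, which is why the ribbon appears. White matter has lower flow and later blood arrival, so noise readily pushes its voxels below zero.

A symmetric ribbon, gray matter at 54 mL/100 g/min and motion under 0.3 mm all point to a good scan. I'd keep the protocol and carry on, with three habits for the remaining volunteers:

1. Keep the negative voxels when averaging, because removing them or setting them to zero biases flow upward.
2. Use the same masking rule for everyone, and state whether you're reporting gray matter or whole brain. The whole-brain mean will be lower because it includes white matter.
3. Judge each scan by its averaged map and motion trace. A single pair is only worth discarding if it stands out from the others, for example with a bright rim from movement.

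If you'd like a simple quality figure for the pilot report, average the odd and even pairs separately and compare their whole-brain means. They should agree closely, and this volunteer gives you a useful benchmark for the rest.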